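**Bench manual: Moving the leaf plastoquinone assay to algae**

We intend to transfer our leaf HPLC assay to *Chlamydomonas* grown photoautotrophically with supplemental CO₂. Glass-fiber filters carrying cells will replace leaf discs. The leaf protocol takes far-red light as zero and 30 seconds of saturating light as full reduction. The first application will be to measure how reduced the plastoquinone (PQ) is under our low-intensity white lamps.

1. **Extract under the treatment light** to preserve the redox state. Quickly grind 10–15 million filtered cells in dry ice-cold ethyl acetate.
2. **Find the reduced fraction, F.** Divide plastoquinol in a plain aliquot by that in one containing 5 mM NaBH₄, which reduces all PQ.
3. **Above all, verify the inherited endpoint.** These algae reach about half reduction of total PQ under the saturating reference, even with DBMIB, but about two-thirds after five minutes of weak white light favoring photosystem II. From each culture, prepare twin filters with equal handling time, one saturated and one given your most reducing lamp's normal exposure. If the lamp consistently gives more, the endpoint is no ceiling.
4. **Try listing F first,** because it is independent of the endpoints. Follow it with 100 × (F − F_far-red)/(F_saturated − F_far-red), left uncapped to preserve information.

Why does gentler light reduce more? Photoactive PQ probably exchanges with stored PQ during illumination, although unequal starting stores of plastoquinol could also explain it. The procedure is the same under either explanation, so complete step 3 before adopting the assay.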